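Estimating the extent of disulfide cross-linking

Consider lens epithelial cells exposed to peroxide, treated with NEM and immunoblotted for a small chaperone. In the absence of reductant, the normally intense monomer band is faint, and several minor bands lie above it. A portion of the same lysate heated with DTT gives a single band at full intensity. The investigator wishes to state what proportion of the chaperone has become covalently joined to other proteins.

Reduce the protein after electrophoresis, using a diagonal gel. Incubate an excised non-reducing lane in DTT (initially 500 mM, 65 °C, 15 minutes), run it crosswise into another gel, and immunoblot. The linked proportion is roughly C/(C + D), where D is monomer on the diagonal and C is monomer liberated from larger species.

The order matters because a vanished band need not have moved. Most of the protein may remain monomeric, escaping the antibody until reduced. Reducing the lysate merges this pool with the complexes, whereas separating first keeps them apart.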